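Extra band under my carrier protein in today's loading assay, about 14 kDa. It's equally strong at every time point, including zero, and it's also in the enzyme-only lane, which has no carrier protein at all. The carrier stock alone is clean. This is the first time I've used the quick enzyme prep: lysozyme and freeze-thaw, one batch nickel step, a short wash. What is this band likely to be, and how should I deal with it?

It is almost certainly lysozyme (14.3 kDa) carried over from your enzyme prep. It is abundant in the lysate and easily survives one short wash. Run your lysozyme stock beside the enzyme to confirm.

Today's assay is probably usable if the band is resolved from both carrier forms. Exclude it from quantification, and remember that it inflates your measured enzyme concentration.

Next time, wash the resin in a column with 20 to 30 volumes of buffer containing 500 mM NaCl and 20 mM imidazole, or sonicate without lysozyme. To rescue this batch, rebind it to nickel after removing the imidazole and wash the same way, or use gel filtration if your enzyme is much larger.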